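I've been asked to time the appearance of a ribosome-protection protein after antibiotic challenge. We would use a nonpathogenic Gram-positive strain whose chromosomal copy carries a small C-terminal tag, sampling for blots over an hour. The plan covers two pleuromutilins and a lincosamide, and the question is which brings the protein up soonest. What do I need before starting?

Most people would confirm resistance to one pleuromutilin and start the clock. But a tag can leave that result untouched and still cost about eightfold against a close relative. I could end up comparing a comfortably growing culture with one that can barely translate.

So I'll put the parent, the tagged strain and a knockout through replicated twofold dilutions of all three drugs, reaching below the knockout's minimum inhibitory concentration (MIC) and above the parent's. Parent MIC over tagged MIC tells me what tagging costs, and tagged over knockout tells me what survives.

An intermediate strain may still give a strong band, but neither that band nor its remaining resistance shows that it responds as the parent does. For that, I'll compare their transcript induction at a few subinhibitory doses.

A mismatch, or resistance near the knockout's, sends me off to try another tag. Given agreement and clear protection, I'll try the existing strain first, choosing each time-course dose from its own growth curves and a 30-minute blot.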